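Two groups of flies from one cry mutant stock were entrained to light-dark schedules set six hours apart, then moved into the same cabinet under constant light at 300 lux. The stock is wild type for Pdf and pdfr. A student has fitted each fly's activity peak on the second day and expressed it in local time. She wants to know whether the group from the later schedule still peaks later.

Write each peak as entrained phase plus drift plus a brightness effect. Subtracting group means cancels the last term unless the groups respond differently to light. They do when one lacks both CRY and PDF signaling, and several intensities are then needed. Here both share a genotype with intact PDF signaling, whose phase barely moves with brightness. Drift is shared too, leaving the entrained difference, so one intensity suffices. Take circular means, calculate ((later group − earlier group + 12) mod 24) − 12, and bootstrap flies. An interval above zero shows that the lag persists.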